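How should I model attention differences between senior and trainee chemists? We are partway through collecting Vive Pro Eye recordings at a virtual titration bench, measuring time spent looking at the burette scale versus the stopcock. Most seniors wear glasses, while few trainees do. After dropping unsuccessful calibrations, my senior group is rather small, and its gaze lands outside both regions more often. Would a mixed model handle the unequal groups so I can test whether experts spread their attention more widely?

A mixed model can handle unequal numbers, but it could also report poor tracking as expertise. Eyewear may be determining both who enters your sample and how scattered their gaze appears.

Your first priority is recovering the excluded chemists. When this headset slides over glasses, the frames tend to turn its bottom light-blocking flaps up over the infrared illuminators. Wearers may see nothing wrong. Condensation is another reversible cause, especially with a cold headset.

Rebook them and let the equipment warm up, checking that glasses and headset lenses stay clear on the face. Turn the flaps down during every fitting and make sure the frames have not flipped them back. Run calibration with the glasses in place. If it fails, take everything back to the start: headset off, flaps and condensation checked, another fitting, another attempt. Their own contact lenses are the next option. These fixes have only informal support and may not rescue everyone, so keep a record of outcomes.

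Next, measure tracking quality in both groups, because even well-fitted glasses worsen it. Use head-fixed targets covering the apparatus's locations and depths. Throw away the opening half second per target and use the second after it. Compute the angle between gaze and the eye-to-target direction, taking its average for accuracy and its standard deviation for precision. Check the eyes individually, as the merged signal can hide a poor one. Count consecutive duplicates too, since held values during tracking loss could inflate dwell time. Refit if scale and stopcock cannot be separated.

Set your region sizes from pilot measurements that include glasses wearers, and then fit the model. If the seniors' extra spread resembles their extra error on known targets, you cannot credit it to broader attention. Existing recordings without validation leave that question open.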